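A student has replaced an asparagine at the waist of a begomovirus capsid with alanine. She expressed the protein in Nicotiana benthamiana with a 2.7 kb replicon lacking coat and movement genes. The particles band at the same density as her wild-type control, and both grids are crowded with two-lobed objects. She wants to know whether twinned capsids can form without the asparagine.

Count a pair as geminate only if a straight junction spans its full width. The rule follows from how pairs form. Two shells, each missing a pentamer, fuse along a flat face. If that interface fails, full-length DNA can still be packaged in two rounded shells, probably tethered by the DNA. These "doubles" have nearly the same protein-to-DNA ratio, so they band normally. Total pairs therefore equal geminates plus doubles, G + D, which can stay high when G is zero. Hence she should score junctions blind and compare G/(G + D) with wild type.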